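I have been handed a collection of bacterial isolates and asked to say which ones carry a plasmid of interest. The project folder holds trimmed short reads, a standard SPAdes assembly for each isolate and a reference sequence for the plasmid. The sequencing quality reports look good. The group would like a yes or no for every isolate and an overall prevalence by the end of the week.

Searching contigs will give me the easy positives, but what would justify a no? The assembler can erase a whole plasmid that the reads could reconstruct, even at good depth. Its final graph has undergone the same cleaning, so I cannot use that as a second opinion. Every blank needs a look at the reads.

I will map them against the plasmid and the isolate's own assembly together, so shared sequence registers as ambiguous. I need the fraction of plasmid bases covered and the ratio of median plasmid depth to median chromosomal depth. This check is not formally validated, so known carriers and noncarriers will set my thresholds. Almost full coverage at carrier-like depth earns a yes. Mobile elements alone or a trace of reads will not.

Then I will try plasmidSPAdes, remembering that it misses plasmids at chromosomal depth, and send unresolved extracts for PCR.

My well-sequenced negatives will say "not detected in the reads", since loss before sequencing remains possible. If time runs out, I will write "not detected in the assembly" and present prevalence as a minimum.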